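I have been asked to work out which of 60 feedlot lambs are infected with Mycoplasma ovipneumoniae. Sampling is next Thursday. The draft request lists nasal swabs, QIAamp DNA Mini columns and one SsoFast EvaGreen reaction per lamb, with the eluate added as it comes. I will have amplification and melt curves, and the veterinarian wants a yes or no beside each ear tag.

Undiluted nasal eluate going into a dye-based assay is what catches my eye. Such sheep extracts can inhibit this kind of qPCR, and an affected assay calls most infected animals negative.

I will request nasopharyngeal samples, taken with a long cotton swab about 5 cm beyond nasal depth. Each extract gets two 20 µl reactions, one with 2 µl undiluted and one with 2 µl of a 1:10 dilution in PCR-grade water. Amplification with the right melt peak in either counts.

Is that sure to work? No. Deeper sampling and dilution do recover positives with the assay known to be affected, but about a quarter of infections can still be missed. I can check our own reactions by spiking negatives and clean buffer with about 100 copies. If a spike stays suppressed at 1:10, I will dilute further, re-extract or change assay.

Before writing "no" beside any tag, I will run conventional 16S or nested rpoB PCR on that lamb's nasopharyngeal extract and sequence any product.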